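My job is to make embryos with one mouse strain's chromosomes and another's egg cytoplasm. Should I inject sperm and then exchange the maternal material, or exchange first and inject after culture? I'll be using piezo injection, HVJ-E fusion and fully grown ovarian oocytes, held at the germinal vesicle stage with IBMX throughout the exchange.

Surgery ahead of the real stimulus makes me pause, because cells can take handling as their cue. In metaphase II spindle transfer, aspiration and fusion can trigger anaphase before sperm arrives, probably through calcium entry. There I'd try injection followed immediately by exchange, with low cytochalasin and quick fusion, and compare orders because labs disagree.

But that response depends on a mature egg poised at metaphase II. Mine will be in prophase I during surgery, and won't reach the second arrest until many hours after the IBMX is removed. Oocytes acquire the ability to respond normally to sperm as they mature, so the standard order is the right one here. I'll exchange germinal vesicles, fuse, wash, mature overnight, and inject those that have extruded a first polar body.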